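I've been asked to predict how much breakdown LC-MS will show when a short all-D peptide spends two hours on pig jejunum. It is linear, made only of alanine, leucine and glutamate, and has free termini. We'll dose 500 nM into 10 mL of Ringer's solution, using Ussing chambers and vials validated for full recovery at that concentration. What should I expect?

Most people would worry about peptide sticking to the apparatus, but the recovery validation covers that.

What makes me pause is treating "resistant" as a zero, since a block can leave a route open. In mouse retina, the standard drugs for silencing rod and cone input can spare part of the darkness signal, probably through an incompletely blocked receptor.

For all-D peptides, the open route is a free terminal glycine. Being achiral, it can still be trimmed, leaving a half-life only about double the L form's and changing the leading fragment. The evidence is mixed, so I'd pilot any peptide like that.

Mine contains no glycine. All three of its amino acids are chiral, so both ends and every residue between really are D, and gut peptidases cleave such chains very poorly. I'll predict little breakdown over two hours and use our normal stability method.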